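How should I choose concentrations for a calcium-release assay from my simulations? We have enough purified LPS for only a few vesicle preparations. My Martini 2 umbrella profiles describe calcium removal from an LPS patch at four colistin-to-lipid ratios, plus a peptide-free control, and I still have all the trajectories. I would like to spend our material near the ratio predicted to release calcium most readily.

Most people would fit F = k(ξ − ξ₀)² + c near each minimum, with ξ the calcium density, and pick the smallest k. That ranking could be upside down. Calcium-depleted LPS can turn glassy in Martini 2, immobilizing sugars, ions and water, and higher colistin loadings get there with less depletion. You might reject a useful ratio simply because its simulation froze, which convergence tests can miss.

Screen all the windows before ranking anything. Over matching intervals, such as one microsecond at the end, build individual time-averaged lateral density maps for headgroup water, calcium and LPS core. Then measure the lipid A phosphates' RMSF, √⟨|x − ⟨x⟩|²⟩, and graph its mean against ξ. Flag windows where the maps resolve into dots, especially for water, and RMSF falls below that of unbiased, colistin-free LPS.

Rank the ratios only over densities unflagged in all five systems. If none remain, or k follows the freezing, spread your assay concentrations broadly instead. This screening is an unvalidated safeguard, so confirm the direction atomistically before committing scarce material to a narrow range.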